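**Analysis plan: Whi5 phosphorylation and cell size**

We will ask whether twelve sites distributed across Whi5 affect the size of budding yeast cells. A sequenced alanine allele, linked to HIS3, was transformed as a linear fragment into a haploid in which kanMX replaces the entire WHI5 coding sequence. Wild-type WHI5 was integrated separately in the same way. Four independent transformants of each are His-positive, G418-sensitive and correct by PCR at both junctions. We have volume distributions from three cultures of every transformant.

The primary comparison will be between mutant and wild-type integrants, with the independent transformant as the unit of replication. We will take each culture's median cell volume, average the three medians for each transformant, and report the difference between genotypes with a 95% confidence interval. Individual cells will not count as replicates.

We considered whether the strains could have lost some substitutions despite correct marker exchange. That is a concern when an allele is integrated into a heterozygous deletion diploid, where the intact homolog can supply wild-type sequence through recombination or repair. Such strains need the whole allele sequenced from the final haploids, and a centromeric plasmid if sites keep reverting. Our recipient was a haploid lacking the entire coding sequence, so it had no wild-type codons to donate. We will therefore accept the routine construct and integration checks and analyze the strains as the twelve-site mutant.

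If the interval excludes a meaningful size change, we will conclude that these sites are unnecessary for normal size in this medium, leaving other sites and conditions open.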